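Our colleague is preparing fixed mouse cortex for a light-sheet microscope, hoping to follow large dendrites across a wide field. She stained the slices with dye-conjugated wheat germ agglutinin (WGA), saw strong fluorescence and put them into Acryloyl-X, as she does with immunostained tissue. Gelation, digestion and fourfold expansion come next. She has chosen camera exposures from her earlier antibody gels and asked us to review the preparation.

Restart with biotinylated WGA on spare slices, and bind acrylamide-modified streptavidin before anchoring and gelation. After digestion, wash out the protease, apply a biotin-coupled fluorophore, wash and expand. Acryloyl-X needs amines, and WGA offers few lysines, so her strong stain may largely escape the gel. A light sheet cannot recover missing dye, and antibody exposures are no guide. The streptavidin copolymerizes, keeping the pattern even when the lectin goes. Since experience differs among labs, she should expand her current slices beside the new ones to check the benefit, then set exposures from those gels.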